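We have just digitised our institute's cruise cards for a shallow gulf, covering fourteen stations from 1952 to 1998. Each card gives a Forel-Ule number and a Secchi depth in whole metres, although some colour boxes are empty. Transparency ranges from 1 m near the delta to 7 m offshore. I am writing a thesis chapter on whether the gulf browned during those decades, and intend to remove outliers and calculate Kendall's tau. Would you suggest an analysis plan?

Those numbers came from someone matching the sea to tubes from two sets, Forel for blue to green (1-11) and Ule for yellowish to brown (12-21). Older cruises may have carried only Forel without noting it. Brown water then received 11 or less, or an empty box, and completing the kit would look like browning. A clean step midway can by itself produce a tau near 0.5.

Leave outliers until you have done the following, since a filter might discard the few correct early values.

1. Check whether any cards numbered the Ule tubes separately and convert those entries. Then mark anything outside 1-21 as missing.
2. Pool stations that shared equipment and plot class counts by year. List annual maxima and the proportions blank, exactly 11, and 12 or above.
3. Repeat for Secchi depths of 2 m or less. That threshold rests on thin evidence, so move it to where Ule classes are common in your known full-scale years.
4. Make the decisive comparison. Expect n × p high readings per year, where n counts its turbid samples and p is the proportion of comparable samples reaching 12 in full-scale years. Almost none against many expected means a probable cap, even if the cards are silent. Heaped elevens or extra blanks add support, though green blooms can be turbid below 12.
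5. Identify when high classes become consistent. An isolated earlier appearance does not establish adoption.
6. Test from then onwards, dropping capped periods at all affected stations. Keeping their offshore rows would bias them towards clear water. If high classes occur throughout, keep every year.
7. If too little remains, analyse Secchi depth instead, noting that whole metres can conceal change near the delta.

Finally, compare periods at matching station, season and Secchi depth. A ceiling that disappears everywhere together while transparency holds steady implicates the kit. Give tau both with and without the exclusion.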